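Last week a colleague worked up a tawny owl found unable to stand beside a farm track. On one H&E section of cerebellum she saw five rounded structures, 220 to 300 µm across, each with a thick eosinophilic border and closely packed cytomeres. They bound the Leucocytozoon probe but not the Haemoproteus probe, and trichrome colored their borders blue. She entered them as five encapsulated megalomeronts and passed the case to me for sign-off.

I cannot approve the stage yet. Ordinary meronts, usually under 50 µm each, can pack a blood vessel and produce this same picture. The probe identifies only the parasite, and trichrome colors collagen in vessel walls as well as capsules. She needs to find out whether those borders are vessels.

1. She should cut adjacent 2 µm sections for H&E, hybridization and alpha-smooth muscle actin, then search further levels for a central body, the greatly enlarged host nucleus that one plane can miss.

2. For actin, she should retrieve in pH 6 citrate at 97 °C for 20 minutes and apply clone 1A4 at 1:500 for 30 minutes, adjusting the dilution against normal vessels in the section. Labeled smooth muscle or pericytes in or immediately around the border support a vessel.

3. She should inspect the inner surface for flat to cuboidal lining cells. These may resemble epithelium and hold tiny probe-positive parasites in vacuoles.

4. She should look for erythrocytes inside an intact wall, branch-like protrusions and connections to infected capillaries.

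5. She should check for poorly delimited, grape-like meronts with their own cytomeres, often pale peripherally and dark centrally.

No finding suffices alone. Capsular myofibroblasts can express actin, and blood can enter a ruptured megalomeront. A negative endothelial marker means nothing unless normal vessels stain.

Where actin and vascular anatomy agree, the entry should become "intravascular meront cluster," with the diameter recorded as a cluster measurement and any occlusion, gliosis or inflammation noted. "Megalomeront" stays only for a parasite in one enlarged cell with a central body. Anything else becomes "large exo-erythrocytic structure, stage undetermined."

These criteria rest on very little material, and nobody knows how common clusters are. She should therefore judge each of the five separately and confirm that its features agree from section to section.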